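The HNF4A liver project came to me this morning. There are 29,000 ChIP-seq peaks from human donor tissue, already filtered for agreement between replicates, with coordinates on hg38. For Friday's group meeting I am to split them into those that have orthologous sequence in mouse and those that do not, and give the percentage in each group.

Counting liftOver failures would inflate the second group, because no threshold recovers a region that the chains lack. I need an independently built alignment too, and Ensembl's mammalian EPO will do. Even if it maps the same percentage, it can map different peaks.

After matching assemblies, I'll run liftOver at minMatch 0.1 and separately accept peaks with at least one base opposite a mouse base in EPO. Only double failures count as non-alignable. Their fraction is 1 − (A + B − C)/N, for A liftOver successes, B EPO successes, C shared successes and N peaks.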